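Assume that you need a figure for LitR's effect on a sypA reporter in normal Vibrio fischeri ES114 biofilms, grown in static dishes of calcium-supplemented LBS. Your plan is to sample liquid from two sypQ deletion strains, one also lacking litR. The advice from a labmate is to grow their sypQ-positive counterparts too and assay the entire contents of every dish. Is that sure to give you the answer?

With your original plan, expect about a twofold effect, which nearly vanishes when matrix-producing strains are measured. So yes, the added strains can expose a disagreement that yours would conceal. Harvesting everything is less certain: it has not been validated here, nor has the comparison been checked against an independent measure of transcription.

The reason to try it follows from how a reading arises. Write measured specific activity as M = T × R, where T is the culture's true average and R describes how faithfully the sampled, lysed cells represent it. Within either background:

Measured fold effect = (T without LitR / T with LitR) × (R without LitR / R with LitR).

A shared sypQ deletion can be counted on to cancel only if it changes neither factor. It might change the first through stress or feedback in the double mutant. It might change the second by freeing highly active cells otherwise trapped in biofilm. Both possibilities are conjecture, and aliquots cannot separate them. Recovering and lysing every cell aims to bring R to one, leaving the first factor.

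1. Grow wild type, both single mutants, the double mutant and a promoterless control under your biofilm conditions.
2. Assay the usual liquid sample from each dish.
3. Lyse all the rest, including growth on the surface, bottom and sides. Confirm lysis microscopically. This step matters most, because missed cells leave R unknown.
4. Assay the lysates and normalize to protein.
5. Calculate litR mutant / wild type and double mutant / sypQ mutant, separately for samples and whole dishes.

If clumps remain or activity barely clears the control, the result is inconclusive, so improve the assay and repeat. Ratios that differ only in liquid samples suggest measurement bias. Ratios that still differ after full recovery favor a biological difference but do not identify it.

Adopt the nonclumping strains if the whole-dish ratios agree. Otherwise, report the whole-dish ratio from the intact pair.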